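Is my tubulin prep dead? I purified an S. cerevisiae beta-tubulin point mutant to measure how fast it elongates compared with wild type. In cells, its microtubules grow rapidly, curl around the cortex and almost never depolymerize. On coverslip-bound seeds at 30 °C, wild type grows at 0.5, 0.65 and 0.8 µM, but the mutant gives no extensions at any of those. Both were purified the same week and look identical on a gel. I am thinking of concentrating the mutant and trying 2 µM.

Try going down first. Your cells suggest a mutant that assembles unusually readily. Seeded assays fail with too little tubulin, but they also fail with too much, because protein polymerizes or aggregates in solution. You may already be above this mutant's working range, in which case 2 µM would make things worse. Seeds without extensions cannot distinguish that from dead protein, so consider spinning down a warmed reaction and checking for polymer or aggregates.

You have established where wild type works, so keep that series as your reference. Now take the mutant by itself through 0.8, 0.5, 0.35, 0.25, 0.18 and 0.1 µM. Some mutants behave well at around a third of the usual concentration, where wild type will not grow. If yours does, measure several concentrations in that region and skip mixing altogether.

If the whole series fails, make 1:1 blends containing 0.25, 0.325 and 0.4 µM of each protein. Image each beside pure wild type at the same total, meaning 0.5, 0.65 or 0.8 µM. Also run wild type alone at 0.4 µM. If that control does not grow and the blends do, your mutant is contributing, since inert protein would add nothing to the wild-type half.

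On either route, put your leftover chambers into independent repeats. That is especially useful for blending, which has been tried very little. If the blend fails too, you could reduce the mutant fraction, though that is untested.

For analysis, fit each series to v = kC − b, where v is growth rate and C is total tubulin. Compare rates at equal totals when you can. When the working ranges are separate, compare slopes: twice the slope means twice the apparent on-rate. The apparent critical concentration, b/k, is a long extrapolation, so don't use it to decide what to load. Finally, present any blend results as such. One ratio cannot reveal pure-mutant kinetics, because the effect may not be linear.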